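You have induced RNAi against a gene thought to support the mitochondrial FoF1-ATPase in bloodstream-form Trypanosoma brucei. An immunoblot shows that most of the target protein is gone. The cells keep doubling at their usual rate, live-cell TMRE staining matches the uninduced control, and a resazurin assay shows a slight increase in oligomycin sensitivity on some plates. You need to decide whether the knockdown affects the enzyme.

These results cannot exclude a defect. The enzyme has enough spare capacity to sustain growth and TMRE staining after roughly nine-tenths of a subunit is lost. Even strong depletion may shift the oligomycin EC50 only about twofold.

Switch to carboxyatractyloside, which blocks the ADP/ATP carrier supplying the enzyme with ATP. Strong depletion can lower its EC50 tenfold or more, possibly because the few remaining complexes cannot tolerate restricted substrate. The evidence is limited to structural subunits, so check the response in your own cells.

1. Check solubility and cost. Intact cells can require millimolar carboxyatractyloside, although 1 µM suffices after permeabilization.
2. Pilot both drugs on parental cells and a viable OSCP knockdown, each with and without inducer. Choose the drug with the larger shift relative to replicate scatter, regardless of potency.
3. Induce for about four days, adjusting the timing with growth curves and immunoblots.
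4. Plate induced and uninduced cells together, each with drug-free controls. Use nine or ten threefold-spaced doses, with the top dose set from the pilot.
5. Read with resazurin and calculate EC50(uninduced)/EC50(induced). Report a lower bound if uninduced cells never reach half inhibition.
6. Set the hit threshold from the variation in parental log ratios.
7. Confirm hits on blue native immunoblots, looking for loss of FoF1 monomers and dimers and, with Fo defects, accumulation of free F1. Blot for the carrier, since defects in the carrier or ATP supply could also score.
8. Measure ATP-driven polarization with safranin O in permeabilized cells.

Do not read shift size as the amount of complex lost. If a line stops growing, examine its membrane potential early and directly. The assay does not automatically transfer to insect-stage cells or cells lacking mitochondrial DNA.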